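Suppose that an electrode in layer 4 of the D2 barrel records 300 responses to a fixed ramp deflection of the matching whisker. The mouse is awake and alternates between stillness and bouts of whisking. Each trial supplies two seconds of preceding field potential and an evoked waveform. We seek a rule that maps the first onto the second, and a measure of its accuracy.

The decisive detail is that the mouse is awake. Its states differ spectrally up to about 20 Hz, well beyond the 1–5 Hz band adopted under anesthesia.

Write the onset-subtracted, 25 ms response as mean + w₁φ₁ + w₂φ₂ + noise, where φ₁ and φ₂ are principal components. The weights depend on state, which we approximate by two prestimulus quantities:

L = mean V(−10 to 0 ms) − mean V(−1000 to −200 ms),

R = power(a–b Hz)/power(1–50 Hz).

With 1–5 Hz fixed, power at 15 Hz and at 45 Hz enter R identically. No subsequent model can separate them, and about a third of the explainable variance may be lost. Hence a and b must be fitted.

For each recording, scan a upward from 1 and b from 5 to at least 40. Fit w = f(L,R), for instance linearly, and minimize five-fold cross-validation error within 70% of trials. On the rest, evaluate 1 − (squared error/squared deviation from the mean response), summing each over trials.

This argument guarantees no gain, and empirical support is narrow. Demand an advantage over 1–5 Hz exceeding two resampling standard errors, and chance performance after shuffling.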